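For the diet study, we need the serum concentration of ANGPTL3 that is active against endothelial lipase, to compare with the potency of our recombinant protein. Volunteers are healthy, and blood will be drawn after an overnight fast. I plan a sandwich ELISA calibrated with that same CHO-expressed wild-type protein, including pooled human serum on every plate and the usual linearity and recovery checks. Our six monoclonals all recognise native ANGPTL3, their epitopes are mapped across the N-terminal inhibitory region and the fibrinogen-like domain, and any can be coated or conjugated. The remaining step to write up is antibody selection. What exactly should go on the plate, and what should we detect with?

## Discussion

The obvious sandwich pairs an N-terminal antibody with one against the fibrinogen-like domain. That measures full-length protein, but ANGPTL3 is cleaved between those regions, and the N-terminal fragment still inhibits endothelial lipase. Such a pair would miss active material, so both binding events should involve the N-terminal region.

Would two different N-terminal antibodies be enough? They would count any chain carrying both epitopes, whatever its assembly state. ANGPTL3 associates through its coiled coil, and I expect endothelial lipase inhibition to depend on that oligomeric form. If serum contains unassembled chains while the CHO protein is largely assembled, a conventional pair would overstate the active concentration. I don't know how large that fraction is, but linearity, spike recovery and pooled serum could all look excellent without revealing it.

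Using the same monoclonal on both sides addresses this. A monomer has its only epitope occupied by the capture antibody and gives no signal, whereas an oligomer, cleaved or intact, offers another copy for detection. Complexes with ANGPTL8 could also register, but ANGPTL8 is low after an overnight fast, so I expect that contribution to be small in healthy volunteers.

I would therefore coat the plate with one monoclonal against the N-terminal inhibitory region and detect with a conjugated preparation of that very same monoclonal. I am confident about avoiding the fibrinogen-like domain, and moderately confident that requiring oligomers will track activity better than a mixed N-terminal pair.

Because neighbouring epitopes on an oligomer can be sterically blocked, I would choose the clone that self-pairs best on the recombinant protein. I would also run size-exclusion fractions of serum and calibrator once, checking that signal follows the assembled, inhibitory material. The result should be reported as oligomeric ANGPTL3 in recombinant equivalents, which estimates the active concentration.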